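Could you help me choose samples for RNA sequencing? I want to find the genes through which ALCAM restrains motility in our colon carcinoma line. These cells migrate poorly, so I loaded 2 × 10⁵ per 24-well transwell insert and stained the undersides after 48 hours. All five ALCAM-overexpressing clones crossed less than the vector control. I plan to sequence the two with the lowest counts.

Repeat the ranking before you sequence, because you may be picking your stickiest clones. ALCAM mediates cell-cell adhesion, and your seeding roughly fills the membrane. Over two days, adhesive cells can hold each other on top, so even a faster clone can give a lower count.

1. Seed every clone and the control at about 2 × 10⁴ cells per insert, with a parallel set at 2 × 10⁵.
2. Try 4, 8 and 16 hours, staying below the doubling time.
3. Inspect the tops before swabbing. Take the earliest countable time at which all sparse inserts hold mostly single cells.
4. If few cross, count whole membranes and add inserts before adding cells or hours.
5. Divide each clone's count by the control count at the same density and time.

If the densities disagree, report both and rank by the sparse ratios. Sequence clones that remain slow there. If none does, reconsider the premise that ALCAM restrains motility. Evidence for outright reversal is limited, so let this comparison decide for your line.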